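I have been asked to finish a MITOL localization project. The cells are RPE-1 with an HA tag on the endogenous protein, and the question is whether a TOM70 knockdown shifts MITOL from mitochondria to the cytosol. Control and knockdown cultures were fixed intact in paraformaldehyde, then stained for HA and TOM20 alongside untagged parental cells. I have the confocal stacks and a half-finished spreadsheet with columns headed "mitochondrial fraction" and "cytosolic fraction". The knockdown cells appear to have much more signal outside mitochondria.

My first thought is whether I can trust cytosolic MITOL. It is doubtful when it comes from a detergent-free homogenate, where the tagged protein can detach from mitochondria, perhaps because p97 carries on working. But these cells were fixed whole, and the spreadsheet's fractions are just regions of an image. There was never a homogenate in which release could happen. I have no reason to repeat anything with a p97 inhibitor, so I will do the normal image analysis.

1. I will confirm that the knockdown worked, that acquisition settings were identical across conditions and that the HA channel is not saturated.
2. I will hide the sample names and outline individual cells, applying the same inclusion rules throughout and leaving out the nuclei.
3. I will estimate background from the untagged parental cells and subtract it. This deserves the most care, because faint nonspecific staining over a large area can add up to a sizeable signal.
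4. I will build a mitochondrial mask from TOM20 alone, and check by eye that it follows the network equally well in both conditions.
5. For each cell, I will divide the summed HA intensity inside the mask by the summed HA intensity in the whole cytoplasm. That gives the mitochondrial share, and one minus that value gives the share outside mitochondria.
6. I will vary the mask threshold slightly to make sure that the conclusion holds, then compare conditions using independent cultures as the replicates.

If the share outside the mask is consistently higher after knockdown, I will report a real change in MITOL's distribution. That would make biological sense, since TOM70 is an import receptor. I will label the column "non-mitochondrial", because a TOM20 mask cannot separate cytosol from other small organelles, and show representative images beside the plot.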